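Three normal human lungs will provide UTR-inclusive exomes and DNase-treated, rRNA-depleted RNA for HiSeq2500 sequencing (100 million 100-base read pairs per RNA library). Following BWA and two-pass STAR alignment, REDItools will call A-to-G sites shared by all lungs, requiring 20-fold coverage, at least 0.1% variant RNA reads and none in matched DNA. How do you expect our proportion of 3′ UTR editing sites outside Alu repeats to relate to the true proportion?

The weak point is the 0.1% threshold. At any depth from 20 to 1,000 reads, a single G is enough to call a site. Could errors supply that read often enough to matter? At a rough A-to-G error rate of 0.01 to 0.1%, an unedited adenosine covered 500 times would pass in about 5 to 40% of libraries. Requiring all three lungs reduces this to roughly 0.01 to 6%, but the same transcripts are deeply covered in each lung, and context-dependent errors and misalignments recur. Every million adenosines at that depth could therefore yield hundreds to tens of thousands of false sites. Matched exomes remove most inherited variants but cannot remove errors arising in RNA libraries.

These false calls will fall mainly outside Alu repeats, since most 3′ UTR sequence is non-Alu, whereas real editing is overwhelmingly concentrated within Alus. They could easily outnumber the real non-Alu sites unless you require several independent supporting reads and editing significantly above background error.

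As designed, expect your non-Alu proportion to substantially overestimate the true one.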